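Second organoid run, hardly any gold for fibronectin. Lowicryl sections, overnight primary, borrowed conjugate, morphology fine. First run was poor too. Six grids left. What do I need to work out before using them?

First find out whether the borrowed conjugate works, since it's my leading suspect. Check its age, storage and match to your primary (protein A binds goat IgG and mouse IgG1 poorly). Then spot 1 µl of primary on nitrocellulose, dry, block and incubate with the gold for an hour. A pink spot shows binding. If there's none, replace the conjugate.

Next, does the primary recognize fibronectin after embedding? Try immunofluorescence on 0.5 µm sections from the same block, alongside fixed, unembedded organoids. If only the unembedded sample stains, processing is the problem. If neither does, test known positive material to separate a bad antibody from scarce antigen. Purely epithelial organoids may make little fibronectin, so check that your grids include the matrix where any fluorescence appears.

Once both tests pass, use two grids, one with about five to ten times the primary concentration that works for ordinary fluorescence and one without primary. Quench with 50 mM glycine, block with 1% BSA, incubate overnight at 4°C in a humid chamber, and apply gold for an hour. Avoid serum, whose fibronectin can soak up your antibody.

If labeling stays sparse, save the other four for a different polyclonal or ultrasmall gold with silver enhancement. If embedding has destroyed the signal, switch to Tokuyasu cryosections of organoids fixed in 4% formaldehyde.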